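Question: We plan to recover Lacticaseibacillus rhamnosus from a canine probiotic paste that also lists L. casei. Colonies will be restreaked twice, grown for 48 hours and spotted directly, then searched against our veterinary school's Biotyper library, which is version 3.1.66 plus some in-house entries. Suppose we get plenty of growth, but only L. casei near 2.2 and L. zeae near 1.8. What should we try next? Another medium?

Best answer: Mixed colonies are the usual suspect for middling scores, but two rounds of restreaking make them unlikely.

I would look at the fact that you'd be judging a species missing while holding weak matches to its near relative. Any method that picks the most similar reference can put the wrong member of a close family on top, probably because small differences get lost in sample quality and strain variation. Plenty of references for the right member don't guarantee that it wins.

Your target could therefore be growing already under the name L. zeae, and changing media would mean discarding it. With directly spotted probiotic isolates on stock 3.1.66, an L. zeae score of 1.7–2.0 most likely indicates L. rhamnosus, despite that species' thirteen reference spectra. You couldn't guess this from kinship, which points to L. casei. The evidence is from one laboratory, and your added entries could change the behaviour, so treat it as a lead.

Keep the plates and respot the weak isolates with 70% formic acid, which may sharpen the spectra. Then run L. rhamnosus PCR on them, with primers known to exclude L. zeae and L. casei. Include L. rhamnosus as a positive control, with L. zeae, L. casei and L. paracasei as negatives. If amplifiable DNA tests negative, move to L. casei and L. paracasei assays. If it tests positive and an independent assay agrees, you have your isolate.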